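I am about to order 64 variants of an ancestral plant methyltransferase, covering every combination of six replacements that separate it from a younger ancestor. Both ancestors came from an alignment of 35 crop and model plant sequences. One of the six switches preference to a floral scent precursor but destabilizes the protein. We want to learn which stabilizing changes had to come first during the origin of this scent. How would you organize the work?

Hold the order until you know those six changes belong to that interval. Thin sampling can collapse later, independent gains into one ancestral replacement that still switches specificity in your assay. You could then map routes evolution never took.

Gather every usable homolog, including wild relatives' transcriptomes, each lineage's earliest branches and nearby outgroups. Recompute the phylogeny and both ancestors, count gains at each site, and check placement across increasingly large subsets. Build your library in the revised older enzyme from the revised differences, treating any unstable placement as historically unresolved.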